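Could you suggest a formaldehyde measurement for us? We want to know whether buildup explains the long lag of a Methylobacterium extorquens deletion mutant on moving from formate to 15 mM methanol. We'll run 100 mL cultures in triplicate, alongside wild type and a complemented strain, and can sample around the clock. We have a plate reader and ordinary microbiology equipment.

Many would first ask about a stray second mutation, but your complemented strain covers that.

I'd think harder about location, because you're asking about a substance within cells that can also leave them. Its level outside reflects ease of escape as well as any excess within. If your deletion merely makes formaldehyde escape faster, the medium will overstate the burden, and you'll diagnose poisoning in healthy cells.

Lagging mutants of this species can release severalfold more than wild type with no change in internal pool or survival, so measure those two directly. Inoculate at about OD600 0.2. Every two to three hours, plate for colonies and spin down 5 mL, saving all the supernatant for Nash and formate assays. Bead-beat the pellet in a small, known buffer volume, assay the cleared lysate with Purpald, and convert to concentration per cell volume. An internal excess with falling counts supports toxicity. Normal contents and steady counts, with high formaldehyde and formate outside, suggest carbon loss.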